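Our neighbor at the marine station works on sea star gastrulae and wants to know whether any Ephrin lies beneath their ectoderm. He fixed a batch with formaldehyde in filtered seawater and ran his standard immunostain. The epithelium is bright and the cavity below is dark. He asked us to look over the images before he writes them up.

Most people would first raise the detector gain, but that cannot recover structures lost during fixation. In sea urchins, routine formaldehyde and methanol leave persuasive ectodermal staining while losing the cytonemes, slender basal processes that hold most Ephrin signal. His dark cavity could have the same cause.

He should remove the seawater from a fresh batch and give it 20 minutes in formaldehyde buffered with PEM (PIPES, EGTA and magnesium), which supports the cytoskeleton and preserves urchin cytonemes. Whether this transfers to sea stars needs checking, so he should compare both fixatives using phalloidin alongside the antibody.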